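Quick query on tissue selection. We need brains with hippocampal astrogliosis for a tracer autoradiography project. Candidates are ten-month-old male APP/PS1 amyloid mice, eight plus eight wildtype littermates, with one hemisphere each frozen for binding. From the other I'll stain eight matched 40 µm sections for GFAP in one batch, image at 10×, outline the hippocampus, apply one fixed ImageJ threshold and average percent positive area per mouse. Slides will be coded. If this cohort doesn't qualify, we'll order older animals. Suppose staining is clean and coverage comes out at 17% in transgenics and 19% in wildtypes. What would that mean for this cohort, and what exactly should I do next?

The measurement is the fraction of hippocampal pixels above a GFAP threshold, while the selection criterion is the presence of reactive astrocytes. Coding, matched sections and a single staining batch make bias and batch drift unlikely explanations, and the mouse is correctly the unit of analysis. Without the spread, a two-point difference gives no reason to believe wildtypes have more gliosis.

The weak link is between coverage and reactivity. Healthy hippocampal astrocytes already express abundant GFAP, and at 10× their processes overlap through a 40 µm section. Once a pixel passes threshold, additional GFAP adds nothing. Amyloid-associated gliosis is also focal, with hypertrophic cells clustered around plaques. Averaging those patches with the much larger territory between them can leave coverage similar to that of an evenly stained wildtype, though results differ between labs and many find increased coverage. Clean staining does not solve this, and neither would more sections.

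Could the animals simply be too young? APP/PS1 lines differ in pace, and males can lag, but the commonly used lines generally have hippocampal plaques with surrounding gliosis by ten months. An insensitive measure is therefore more plausible than absent pathology. Still, age alone cannot qualify the tissue.

The existing slides can separate these readings. Clusters of enlarged astrocytes with thickened processes should distinguish affected mice from littermates even at equal coverage, and looking for them consumes none of the frozen tissue.

These percentages would not disqualify the cohort, and I think it probably has focal gliosis, though that remains unproven. Hold the order for older mice. Score the existing slides, still coded, at higher magnification for hippocampal clusters of hypertrophic astrocytes, and qualify for autoradiography the transgenics whose scores clearly exceed the wildtype range.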